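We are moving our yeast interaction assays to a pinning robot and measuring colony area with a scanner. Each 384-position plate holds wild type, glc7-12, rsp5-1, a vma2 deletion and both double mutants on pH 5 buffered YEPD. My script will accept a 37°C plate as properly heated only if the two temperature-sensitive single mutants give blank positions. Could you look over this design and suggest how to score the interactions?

Conditional mutants are the customary no-growth controls, but your rule would reject good plates. Buffered pH 5 YEPD lets glc7-12 and rsp5-1 grow at 37°C. Expect very poor growth from their vma2 double mutants instead.

Pin the single mutants and wild type on buffered and unbuffered YEPD at 25°C and 37°C to confirm this, and use the unbuffered plates as your heating control. On each pH 5 plate, divide colony areas by the wild-type value. Call a negative interaction when a double mutant falls well below the product of its singles.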